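Can a purified sample still conceal its own contents? DNA isolated from cat faeces often does. Inhibitors survive the extraction kit and slow the PCR used to detect gut parasites, so infected animals can test negative while control DNA in water amplifies normally.

Peptides prepared for mass spectrometry can suffer too. Routine desalting may lower the number identified, probably partly because it passes along polymers and detergents that suppress ionization. The mechanisms differ, but in each case the response depends on what arrives beside the target.

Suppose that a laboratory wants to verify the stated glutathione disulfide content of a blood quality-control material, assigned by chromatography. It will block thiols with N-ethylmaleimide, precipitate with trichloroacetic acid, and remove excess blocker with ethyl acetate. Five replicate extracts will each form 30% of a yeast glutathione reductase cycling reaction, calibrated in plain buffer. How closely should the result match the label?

Once again, a heavily processed sample is being judged against a clean reference. Ethyl acetate dissolved in the extract probably acts as the unwanted companion, and the reductase is what suffers. The analogy predicts a low result but cannot give its size, which for this solvent is severe: only about an eighth of the rate remains. A sound control material could be rejected as degraded.

The extraction solvent itself must be chosen to spare the enzyme. Chloroform loses more than half the rate and dichloromethane about half, but 1-octanol retains about 95%. Extract the supernatant three times with five volumes of octanol, shaking for two minutes and discarding the upper phase after each spin. No evaporation is needed. Give the calibrators the same acid and solvent treatment before comparing the result with the label.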